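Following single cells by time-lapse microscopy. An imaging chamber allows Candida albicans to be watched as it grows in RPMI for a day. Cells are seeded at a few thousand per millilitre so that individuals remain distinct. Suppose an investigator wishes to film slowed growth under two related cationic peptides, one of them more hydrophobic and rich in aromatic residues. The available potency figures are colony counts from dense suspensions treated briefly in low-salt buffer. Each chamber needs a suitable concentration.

Each peptide requires its own calibration. Sparse seeding, long exposure and an endpoint short of killing all lower the concentration needed, and together they can cancel a modest salt penalty. A salt-tolerant peptide may therefore arrest growth at its buffer killing concentration, whereas a sensitive analogue may need tens of times its own. A uniform tenfold increase risks leaving one chamber with no growth to film.

Retained killing in phosphate-buffered saline indicates tolerance better than composition does. To set doses, prepare twofold dilutions from about 0.4 to 100 μM under the imaging medium, density and duration. Locate 90% inhibition by XTT reduction, then begin at one quarter to one half of that concentration.

If calibration is impossible, try one quarter to one half of the buffer killing concentration for a likely tolerant peptide, or 8 to 15 times it for a sensitive one. These estimates have thin support and apply only to dilute cultures. Include neighbouring dilutions, and verify substantial but reduced growth and mostly intact membranes before analysing the recordings.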